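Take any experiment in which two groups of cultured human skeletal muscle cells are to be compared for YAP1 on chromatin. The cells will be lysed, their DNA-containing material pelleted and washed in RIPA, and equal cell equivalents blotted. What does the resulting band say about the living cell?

A quick reading would mistake a weak band for a lack of YAP1 on chromatin, when RIPA itself removes YAP1 from these pellets.

Write the signal as S = k(rB + U). Here B is the amount originally bound, r is the share surviving extraction, U is unbound YAP1 carried along, and k is detection sensitivity. When r is small, even a large B gives little signal. Nothing done to the washed pellet restores what has left, so retention must be secured before lysis.

Hence, expose intact cells to the crosslinker DSP at 1 mM in PBS for 30 minutes at room temperature. Quench for 15 minutes with 180 µL of 1 M Tris pH 8.0 per 6 mL, extract, and cleave with DTT before blotting. DSP could raise U too, so S alone cannot prove binding.

Ordinary fractionation already recovers enough nuclear YAP1 for localization in several cell types. That recovery varies from lab to lab, so test it against immunofluorescence and try DSP when visibly nuclear YAP1 reads as soluble. Whenever the washes are harsh, crosslink first.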